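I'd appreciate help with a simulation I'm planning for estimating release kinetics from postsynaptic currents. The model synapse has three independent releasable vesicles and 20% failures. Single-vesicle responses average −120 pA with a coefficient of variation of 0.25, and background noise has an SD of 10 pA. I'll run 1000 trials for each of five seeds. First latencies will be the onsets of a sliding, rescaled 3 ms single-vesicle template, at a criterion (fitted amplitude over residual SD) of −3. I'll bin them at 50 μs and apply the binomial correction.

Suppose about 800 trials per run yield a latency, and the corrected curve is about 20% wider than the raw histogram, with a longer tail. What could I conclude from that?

With three independent vesicles and 20% failures, the release probability per vesicle is about 0.42. Roughly 43% of trials then release one vesicle and 37% release two or three, so nearly half of the successes contain a later event that a first latency cannot register. The raw histogram must underrepresent late release, and the correction should broaden it and lift its tail.

Could the detector be shaping the histogram by losing or mistiming small responses? With 10 pA noise, your criterion corresponds to an amplitude of roughly 30 pA. Single-vesicle responses average 120 pA with an SD of 30 pA, so the threshold lies three SDs below the mean, and only about one or two per thousand would fall short. Amplitude is also unrelated to release time in this model, so those few losses wouldn't favour either end of the curve. Finding about 800 latencies, the number expected from your failure rate, agrees with that.

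A typical response is twelve times the noise, and the fit pools many samples, so noise-driven timing error should be roughly a bin or less. Independent jitter adds in quadrature: 50 μs on a spread of 300 μs, for example, adds only about 1%. Closely overlapping responses can pull a fitted onset slightly later, but the raw and corrected curves use the same onsets, and the difference between them comes from the correction. Expect the far tail to be noisy with 800 events in 50 μs bins, and use the five seeds to give the spread of the width.

You could conclude that first latencies underestimate the duration of release at this model synapse because early vesicles mask later ones. The corrected curve is the appropriate estimate of the release time course, and the raw histogram is about 17% too narrow relative to it and misses part of the late release.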